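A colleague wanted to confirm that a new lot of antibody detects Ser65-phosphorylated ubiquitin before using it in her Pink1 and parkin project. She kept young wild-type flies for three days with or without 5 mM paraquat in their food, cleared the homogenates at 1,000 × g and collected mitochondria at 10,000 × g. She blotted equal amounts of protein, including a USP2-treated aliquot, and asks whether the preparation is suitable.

Keep the mitochondrial fractions and read the blot as planned. Enrichment becomes misleading when measuring basal phospho-ubiquitin in parkin-null flies, where the mark accumulates on chronically swollen, disrupted mitochondria that probably fractionate abnormally. That measurement needs whole-animal detergent lysate. Her animals are wild types given paraquat, and ordinary fractions recover this induced signal well enough for her purpose. She should normalise to total protein, compare treated with untreated lanes, and confirm that USP2 removes the induced signal. There is no reason to repeat the extraction.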